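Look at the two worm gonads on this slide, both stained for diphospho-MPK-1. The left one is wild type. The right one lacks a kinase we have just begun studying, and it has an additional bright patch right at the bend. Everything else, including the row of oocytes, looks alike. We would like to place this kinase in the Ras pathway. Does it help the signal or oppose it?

You cannot tell yet. Worms without rskn-1 have that same patch, yet their mutation suppresses activated Ras and enhances weak mpk-1. Ras-driven small oocytes are linked to activation back in early pachytene, so score that region separately. Then cross your mutant into both backgrounds and measure oocytes. If it rescues activated Ras and worsens weak mpk-1, the kinase promotes this output, however bright the bend. The reverse indicates an inhibitor. Test region and output for lip-1 too, because labs disagree about which way its loss pushes germline signaling.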